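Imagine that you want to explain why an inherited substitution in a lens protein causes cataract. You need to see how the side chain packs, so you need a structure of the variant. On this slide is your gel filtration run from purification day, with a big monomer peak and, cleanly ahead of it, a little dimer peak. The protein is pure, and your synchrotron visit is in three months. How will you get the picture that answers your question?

Most of you would bet everything on the big peak. But your picture depends on whichever form packs into a lattice, and abundance won't tell you that.

Look at the gap between the peaks. If these forms exchange, they do it slowly, and purification day may be just the start. Give the sample a long weekend and the little peak can become the big one.

So screen some separated protein today, and put a third to a half of the preparation in the cold room at several milligrams per millilitre. Make the same injection daily for at least three days, plotting dimer area over the two areas combined. When the curve flattens, run your preparative column again. Go sooner if you're losing protein or gaining aggregate. Then set matching trays from each peak, right away.

Now, suppose each pool turns back into a mixture. Why not tip them together? Because you may need one form, nearly pure, and you only have that just after elution. We have little evidence on how often this matters, so try both. Do your waiting first and your separating last.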